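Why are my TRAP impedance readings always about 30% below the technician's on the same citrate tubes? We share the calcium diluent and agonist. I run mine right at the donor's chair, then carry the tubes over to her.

Your blood is probably too fresh for the calcium diluent. It boosts TRAP responses in rested citrated blood but can depress them just after collection, and her samples get a rest while you run yours and carry them over. Leave the tubes capped at room temperature for 30 minutes, invert gently, and both test at a matched time within two hours.

To check, run one rested tube simultaneously:

- If you now agree, it was timing, and your earlier readings shouldn't be pooled with hers.
- If the gap persists, swap instruments or channels. A gap that stays with the equipment calls for checking temperature, stirring and the electronic control.
- If it follows you, compare pipettes, diluent warming and incubation time, and make sure the TRAP goes below the surface.

If you must run TRAP at the chair, use plain 0.9% saline, which seems to avoid the dip. Compare both diluents on several donors first, and set your own reference range. Either way, write the draw time on every tube.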